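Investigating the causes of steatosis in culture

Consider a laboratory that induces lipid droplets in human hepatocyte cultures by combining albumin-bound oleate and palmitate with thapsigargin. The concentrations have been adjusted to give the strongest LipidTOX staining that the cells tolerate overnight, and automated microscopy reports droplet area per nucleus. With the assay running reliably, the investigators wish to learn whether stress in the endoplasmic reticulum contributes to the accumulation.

The customary test adds TUDCA to the optimized mixture, but heavy palmitate loading can abolish a rescue that is evident at lighter loads. Instead, fix oleate at 25 µM and compare 0, 50, 100 and 200 µM palmitate. Each concentration requires fatty-acid-only cultures (F), thapsigargin-treated cultures (S), and thapsigargin-treated cultures pretreated with 500 µM TUDCA (R). Calculate the stressor's share as (S − F)/S. Because thresholds may vary with cells and albumin ratio, locate the lowest load where S clearly exceeds F, and assess rescue there as (S − R)/(S − F).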